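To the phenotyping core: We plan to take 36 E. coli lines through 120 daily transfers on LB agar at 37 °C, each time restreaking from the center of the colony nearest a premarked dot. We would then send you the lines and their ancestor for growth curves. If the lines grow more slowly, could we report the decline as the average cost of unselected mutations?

Your transfer keeps one part of a structured sample and lets it speak for the whole. When the kept and abandoned parts differ in the property being measured, handling gets mistaken for biology. In worm extracts, for instance, a protein can look depleted in a mutant merely because more of it sinks into the debris that is thrown away.

You would be keeping each colony's interior and throwing away its rim. The starved interior probably favors survival, and the rim rapid division. On LB, repeated center picking gives slower-growing, more stress-tolerant lines than edge picking, and exaggerates the decline relative to sampling everything. You could therefore mistake an effect of your picking for the cost of unselected mutations.

Please keep the dot, but treat position within the colony as a selection too. At a fixed age, lift the entire colony, rim included, into 1 mL of phosphate-buffered saline. Vortex until no clumps remain, and promptly streak a dilution that gives separate colonies. Faster mutants will still gain while colonies grow, so report the result as the decline under whole-colony transfer.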